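An autolysis assay is meant to tell us whether one bacterial strain digests itself faster than another. With lactococci, plain buffer at 30 °C can be too gentle to say, while 37 °C separates them. Adding detergent can erase the difference again, possibly by making membranes leaky.

Now think of sorting fungi for enzyme output. Some good producers resemble their parent when newly germinated, and emerge only after days of induction, probably because heavy secretion finally tests their machinery. Both differences need a particular setting to appear.

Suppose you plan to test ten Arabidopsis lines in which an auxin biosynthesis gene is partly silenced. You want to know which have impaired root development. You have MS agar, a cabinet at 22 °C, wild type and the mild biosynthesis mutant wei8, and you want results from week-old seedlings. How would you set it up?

You have incomplete defects and a free choice of surroundings. Choose restful ones, and weakened systems often keep pace. Flat, illuminated plates would be your cool buffer or young fungus, and effective silencing could look inconsequential.

Remember the detergent, though: harshness alone guarantees nothing. Use the combination known, on limited evidence and for unknown reasons, to expose wei8. Stand the plates vertically for three days in darkness, then four in continuous light. Its gravitropism falters badly and its meristems degenerate. Put it and wild type on every plate, check that they separate, and then score your lines for root direction and tip organisation.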